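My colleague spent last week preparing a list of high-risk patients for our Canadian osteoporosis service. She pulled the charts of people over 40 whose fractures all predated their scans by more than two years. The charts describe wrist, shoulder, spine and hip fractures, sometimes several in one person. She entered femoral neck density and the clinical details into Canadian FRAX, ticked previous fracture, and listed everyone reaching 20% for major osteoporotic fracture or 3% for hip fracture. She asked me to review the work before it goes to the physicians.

Ticking previous fracture and reading off the result is standard practice, but that box gives one broken wrist the same weight as a vertebral fracture or three separate breaks. Site and number still matter years later, and bone density does not make up the difference. Expect major osteoporotic risk to be roughly a third higher than calculated after clinical vertebral or multiple fractures, and hip risk roughly two-thirds higher after multiple fractures. Her list probably omits people who belong on it.

I recommend rebuilding it as follows.

1. Tally the separate low-trauma fractures that were diagnosed clinically in each patient. Disregard those of the skull, neck, hands, ankles and feet, and mark any that were vertebral.
2. Keep the FRAX runs with femoral neck density, making sure the box is ticked for everyone with a qualifying fracture.
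3. Where the tally is two or more, multiply the major osteoporotic result by 1.3 and the hip result by 1.7. Neither fracture has to involve the hip or spine, and 1.3 is used just once even if one is vertebral.
4. Where the only fracture is a clinical vertebral one, multiply the major osteoporotic result by 1.3 and keep the hip result.
5. Change nothing for the rest, including patients whose only fracture was of the hip.
6. Compare with the thresholds last. A patient with old pelvic and forearm fractures scoring 18% and 1.9% is currently off the list, but qualifies at 23.4% and 3.2%.

She should retain the original scores so the physicians can see who moved. Her cover note should say that the factors are only internally validated, mainly in referred women, that 1.7 is approximate, and that the excess after exactly two fractures may be smaller. They are not established for symptomless vertebral fractures seen only on imaging.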